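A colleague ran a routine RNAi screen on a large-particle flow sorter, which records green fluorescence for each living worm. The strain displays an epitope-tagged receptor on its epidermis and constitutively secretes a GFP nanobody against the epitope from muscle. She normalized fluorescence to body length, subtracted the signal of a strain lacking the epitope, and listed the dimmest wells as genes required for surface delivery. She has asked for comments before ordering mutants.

The normalization is sensible, but the list may mix delivery genes with endocytosis genes. The sorter adds together nanobody on the membrane and nanobody previously carried inside. Since labeling never stops, the internal share can be the larger one, even with quenching and proteolysis. Knocking down uptake would drain that share and produce a dim worm with an undiminished surface pool.

The most useful addition is microscopy of the control strain. She should total the epidermal fluorescence inside and outside puncta, then use RAB-7 and AP-2 markers to tell endosomes from surface clusters. Running AP-2 knockdown through the sorter will show which way impaired uptake moves this reporter, provided the knockdown works. That calibration matters because the behavior is not established across receptors.

Each hit then needs separate measurements of intensity and puncta density. With a mostly internal signal, a fall in both points first to reduced uptake. A red tag on the receptor's tail would expose poor expression or retention, and nanobody secretion needs checking too. Meanwhile, the list should be titled "reduced reporter fluorescence."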